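A physiologist naturally trusts ice to preserve blood. Yet chilled mouse blood can lose most of its plasma arginine in a couple of hours, probably because an enzyme keeps turning it into ornithine, which then reads too high.

Even −80 °C has limits. Over months, apolipoprotein F in plasma detaches from low-density lipoprotein and emerges as a separate peak on sizing columns. In both cases, storage moves signal from the original form to a later one.

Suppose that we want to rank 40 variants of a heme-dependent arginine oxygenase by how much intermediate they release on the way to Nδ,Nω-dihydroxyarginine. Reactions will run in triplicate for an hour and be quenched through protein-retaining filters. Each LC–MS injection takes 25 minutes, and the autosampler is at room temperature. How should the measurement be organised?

Loaded together, the last samples would have two days in which to change. Dihydroxyarginine is the form at risk, like the bound apolipoprotein, and monohydroxyarginine would swell as ornithine does. Late variants could therefore look falsely leaky. Protein removal, useful against the enzyme in plasma, will not prevent this.

Dihydroxyarginine decays without enzyme, probably into the same monohydroxy compounds that we mean to count as intermediates. Its loss over hours is uncertain, so begin with one parent-enzyme filtrate. Measure it immediately and after hours, a day and a week at room temperature, using an internal standard and isomer-specific fragments. Note which isomers increase as the product disappears, since these cannot be credited wholly to release. Then stagger the variants' reactions so that every sample is injected equally soon after quenching.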